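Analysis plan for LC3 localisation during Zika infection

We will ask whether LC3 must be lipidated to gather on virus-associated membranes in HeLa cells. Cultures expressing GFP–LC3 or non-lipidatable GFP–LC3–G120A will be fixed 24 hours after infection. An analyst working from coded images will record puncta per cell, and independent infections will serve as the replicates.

Both reporters will be analysed at matched expression in parental and ATG5 knockout cells from the outset. During Zika infection, G120A yields very few puncta in wild-type HeLa cells, whereas both reporters yield puncta in knockouts. An analysis confined to parental cells would wrongly make lipidation appear essential.

The knockout will qualify only if it shows no LC3-II after 50 μM chloroquine. Each pairing of line and reporter will receive mock treatment, virus or two hours of starvation. A run will be accepted if starvation induces puncta solely with normal GFP–LC3 in parental cells.

The primary outcome will be the infected mean minus the same pairing's mock mean, calculated within each replicate. Because knockouts accumulate p62, which binds G120A, we will co-stain for p62 and a target-membrane marker to distinguish aggregates from recruitment. Saponin-extracted parental cells will also be blotted for endogenous LC3 and a membrane loading control.

If both reporters are recruited in knockouts, we will declare lipidation dispensable in that background. If infection also raises retained LC3-I in parental cells, we will take that as support for the same conclusion in normal cells.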